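Less urine after a concentrated milk drink looks like better rehydration. But unabsorbed carbohydrate holds water in the bowel, and a score of intake minus urine counts the water lost in stool as retained. The general trouble is that a total bears the name of one contributor while quietly including another.

Now take a problem from immunology.

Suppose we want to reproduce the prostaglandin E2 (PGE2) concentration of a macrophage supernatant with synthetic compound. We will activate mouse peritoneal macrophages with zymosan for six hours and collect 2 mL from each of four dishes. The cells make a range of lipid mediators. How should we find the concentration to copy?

We need an absolute amount of one member of a mixture. Any method that also responds to the others will award their share to our target. You might reach for an ELISA, but its signal could behave like that retention score, with related lipids as the stool water. We would then add too much PGE2. Unlike stool, the extra cannot simply be weighed and subtracted, so we measure the target itself.

PGE2 ELISAs can overread activated macrophage supernatants, probably by binding other cyclooxygenase products, although not every laboratory finds this. Choose liquid chromatography with tandem mass spectrometry. Snap-freeze cell-free samples, add 2–3 ng of deuterated PGE2-d4 per mL before extraction, and confirm that PGD2 elutes separately. Read the PGE2/PGE2-d4 ratio against a standard curve to get your dose, and check any kit against paired aliquots before trusting its nanograms.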